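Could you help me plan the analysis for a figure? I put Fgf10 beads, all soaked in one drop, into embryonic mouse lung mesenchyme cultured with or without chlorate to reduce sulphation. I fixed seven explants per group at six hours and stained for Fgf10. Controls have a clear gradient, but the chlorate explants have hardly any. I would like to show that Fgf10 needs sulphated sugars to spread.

Measure the beads first. Treated tissue may deplete them, so Fgf10 could have spread well and then faded. Add one-, two- and four-hour fixations, running both groups together. In every explant, read a thin band just inside the bead's edge at one unsaturated exposure, subtracting blank-bead background. Compare gradients at early times when bead signals match, and report any later depletion. Don't divide by final bead intensity, because earlier release also built the gradient. If your chlorate beads are depleted, the six-hour images alone cannot separate source effects from tissue effects.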